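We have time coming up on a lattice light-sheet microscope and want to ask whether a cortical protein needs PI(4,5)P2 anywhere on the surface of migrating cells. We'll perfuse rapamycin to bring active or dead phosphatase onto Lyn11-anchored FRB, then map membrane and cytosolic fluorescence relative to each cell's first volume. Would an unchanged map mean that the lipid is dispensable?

Not by itself. That anchor lowers membrane localization of at least one protein in COS-7 cells, so check yours. Dividing by the first volume hides such a loss, and your dead-enzyme cells would share it.

Acquire predrug volumes with and without anchor, matching expression, total DNA and time after transfection. Compare unnormalized 100 × membrane/(membrane + cytosol), using mean intensities. If the anchor reduces this, count an unchanged map as inconclusive and switch to anchor-free depletion: express constitutively active 5-phosphatase IV for 14 hours, with inactive-enzyme and protein-only controls.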